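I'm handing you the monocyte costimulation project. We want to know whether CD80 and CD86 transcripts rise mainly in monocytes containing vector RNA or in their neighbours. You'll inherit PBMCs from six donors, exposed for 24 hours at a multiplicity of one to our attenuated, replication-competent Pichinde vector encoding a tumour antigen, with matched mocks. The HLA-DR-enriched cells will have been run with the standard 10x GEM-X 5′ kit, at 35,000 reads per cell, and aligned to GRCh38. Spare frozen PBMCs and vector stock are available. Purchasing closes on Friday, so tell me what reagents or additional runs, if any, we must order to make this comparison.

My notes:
The comparison needs a vector RNA call for each monocyte, and the current alignment cannot give one because GRCh38 contains no Pichinde sequence. That is a computing job: take the raw reads and add the actual vector segments, counting both strands because the genome is ambisense. I should rely on viral genes, since a human tumour antigen could be confused with its endogenous counterpart.

The bigger worry is that arenavirus mRNAs lack poly(A) tails, while the 5′ kit still primes with oligo-dT. That tempts me to order custom primers and repeat all six donors. But does no tail really mean no reads? Oligo-dT also primes at internal A-rich stretches during reverse transcription, and the resulting cDNA can template-switch and acquire a barcode normally. This vector replicates and has had 24 hours in cells that arenaviruses readily infect. Its RNA should be abundant enough that even inefficient capture gives usable counts. A replication-defective vector would leave me much less comfortable.

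At 35,000 reads per cell, I will miss some lightly infected monocytes, which would blur the two groups. Still, I can compare each with matched mock monocytes, donor by donor, and see whether CD80 and CD86 track viral counts at comparable library sizes. CD80 is sparse, but pooling cells within each donor handles that. HLA-DR enrichment retains monocytes, so it costs me little here.

Ambient RNA could push the other way and make neighbours look positive. Mocks cannot measure that, having never seen vector, but empty droplets and B cells in the exposed samples give me a background estimate without another run. I will set the threshold from those and describe the negatives as having no detected vector RNA.

My answer for Friday is that we need no reagents or additional runs. I will realign to the combined reference and make the comparison in the existing libraries, leaving the spare cells frozen. Poor capture remains a risk, but I think usable detection is considerably more likely.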